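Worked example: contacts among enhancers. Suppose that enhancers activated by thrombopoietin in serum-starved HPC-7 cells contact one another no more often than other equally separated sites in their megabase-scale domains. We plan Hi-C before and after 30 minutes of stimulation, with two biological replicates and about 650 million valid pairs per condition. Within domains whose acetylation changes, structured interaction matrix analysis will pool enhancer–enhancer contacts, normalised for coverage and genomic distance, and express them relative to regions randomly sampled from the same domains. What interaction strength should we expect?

Hi-C counts how often two fragments are crosslinked, cut, ligated and recovered together. That depends on physical proximity, but also on genomic separation, the surrounding domain and how readily each fragment appears in the library. The question is whether any of those would make enhancers look enriched when they have no preference for one another.

The first candidate is that active enhancers are accessible and may digest and ligate more efficiently, particularly after stimulation. That could inflate raw counts, but it mostly raises a fragment's contacts with all its partners, which is what coverage normalisation removes. To produce a convincing false enrichment, a substantial bias would have to be specific to enhancer pairs, beyond the contribution of each end. I would expect only a small residual of that kind.

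The second is that enhancers may lie close together within domains that interact strongly throughout. Against a genome-wide background, this could look like specific clustering. Your distance correction handles the separation, and sampling from the same domains puts any general increase in contacts into both numerator and denominator. Even if thrombopoietin compacts a whole domain, that effect should largely cancel. Finer structure within domains could matter in other circumstances, but you have stipulated that these enhancers contact one another no more than equally separated sites there.

You should therefore expect an interaction strength of about 1 as a ratio to the random regions, or about 0 on a log2 scale, both before and after stimulation wherever that lack of preference holds. Individual domains will scatter around that value, but pooling at 650 million valid pairs per condition should give a stable average. The enhancers will still show plenty of raw contacts, and their acetylation can rise strongly, without any enrichment over their domain's background.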